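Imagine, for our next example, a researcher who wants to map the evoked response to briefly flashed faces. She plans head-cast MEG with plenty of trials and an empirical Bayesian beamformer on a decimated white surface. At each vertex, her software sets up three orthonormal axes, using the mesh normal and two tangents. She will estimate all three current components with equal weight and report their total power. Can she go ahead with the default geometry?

She can. Think about when the choice of direction matters. If a clean, evoked head-cast recording is inverted with this beamformer and each dipole is locked to a white-surface normal, the model can only place current along that line. Finer normals then do little for fit, while link vectors, running from white vertices to their pial partners, improve it in nearly all participants.

Now look at what she is estimating. She has three equally weighted components at every vertex, and together they can represent a current pointing anywhere. The normal merely sets the coordinate frame.

We can check this in a line. Rotate the frame by an orthogonal matrix R. The lead field L becomes LR, and the estimated current j becomes Rᵀj. The predicted field is still Lj, and the total power is still ‖j‖². Equal weighting means that the prior is unchanged as well. Aligning one axis with a link vector would hand her exactly the same map.

So she keeps the default decimated normals and runs the inversion as planned.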